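Acid hydrolysis is meant to turn cellulose into sugars that can be measured. The customary hour of swelling in strong acid leaves some coarse powders partly undissolved, probably because acid enters their packed particles slowly, and glucose reads low. Any treatment established on accessible material may likewise fall short on compact material.

Consider a case from protein mechanics.

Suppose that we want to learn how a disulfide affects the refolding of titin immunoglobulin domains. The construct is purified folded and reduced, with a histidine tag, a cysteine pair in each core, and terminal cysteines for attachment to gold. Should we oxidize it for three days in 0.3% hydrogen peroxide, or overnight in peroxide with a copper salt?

The reacting groups again lie inside a tightly packed body, where access can matter more than reactivity. The fold corresponds to the cellulose particle, and peroxide to the acid. Even three days leaves such pairs mostly reduced, probably through exclusion of the oxidant. The treated protein would refold much like the control, and the disulfide would seem unimportant.

Cellulose can be milled and soaked longer, but these domains must stay folded, and waiting gains little. The second option is better for a reason known only from experience: copper catalyses oxidation of most pairs overnight. Remove reductants and EDTA, and incubate with 1 mM CuCl₂ and 0.3% peroxide, comparing aliquots at 4 °C and room temperature. Then give 20 mM TCEP for 30–60 minutes on ice, which frees the terminal thiols while sparing buried bonds. After size exclusion, confirm that unfolding steps are shorter than in untreated protein.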